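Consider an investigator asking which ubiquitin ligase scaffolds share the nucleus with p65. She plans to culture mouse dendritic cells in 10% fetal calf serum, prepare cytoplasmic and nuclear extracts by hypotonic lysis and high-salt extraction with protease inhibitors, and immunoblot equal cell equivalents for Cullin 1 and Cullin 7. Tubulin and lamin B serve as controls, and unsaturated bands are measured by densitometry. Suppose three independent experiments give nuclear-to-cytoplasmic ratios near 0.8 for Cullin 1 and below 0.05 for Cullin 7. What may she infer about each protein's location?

Our bands report antibody binding to extracted protein of the expected size. With equal cell equivalents, a ratio of 0.8 puts about 44% of recovered Cullin 1 in the nuclear extract, against under 5% of Cullin 7.

Could carryover fake that? If Cullin 1 were wholly cytoplasmic, we would need nearly half the cytoplasm in the nuclear fraction. Tubulin would show this plainly, and Cullin 7 should come along too. Its low ratio in the same extracts argues strongly against contamination.

Could we be missing nuclear Cullin 7? Soluble proteins can leak out without lamin B following, and tightly bound ones can stay in the pellet. But we would need almost complete loss of a sizeable Cullin 7 pool while much Cullin 1 remained. That is possible but unlikely, particularly for a large protein whose predominantly cytoplasmic location is already familiar.

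With the markers partitioning properly, she may infer that Cullin 1 is substantially present in both compartments, while Cullin 7 is predominantly cytoplasmic under these culture conditions. Cullin 1 is therefore the scaffold well placed to share the nucleus with p65, although we haven't shown that they interact or excluded a small nuclear pool of Cullin 7.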